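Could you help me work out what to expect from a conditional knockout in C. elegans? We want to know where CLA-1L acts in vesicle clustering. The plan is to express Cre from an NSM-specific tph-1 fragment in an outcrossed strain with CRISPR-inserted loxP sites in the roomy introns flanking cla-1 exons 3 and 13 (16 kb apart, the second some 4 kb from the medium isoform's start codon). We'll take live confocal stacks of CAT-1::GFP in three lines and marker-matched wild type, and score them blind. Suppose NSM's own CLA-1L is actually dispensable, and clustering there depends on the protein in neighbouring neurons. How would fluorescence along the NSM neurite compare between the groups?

The obvious expectation is no difference, because Cre removes CLA-1L only from NSM, and the neighbours that matter keep theirs. That could fail if the loxP insertions themselves impaired cla-1 in every cell, producing a defect you would wrongly attribute to NSM. But each site is only 34 bp, both sit in roomy introns where they are unlikely to touch splice signals, and the second is about 4 kb from the medium isoform's start. Disruption is improbable, so the expectation holds. All three lines should resemble wild type, with discrete CAT-1::GFP puncta of similar brightness and spacing, dim stretches between them, and no diffuse spreading along the neurite.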